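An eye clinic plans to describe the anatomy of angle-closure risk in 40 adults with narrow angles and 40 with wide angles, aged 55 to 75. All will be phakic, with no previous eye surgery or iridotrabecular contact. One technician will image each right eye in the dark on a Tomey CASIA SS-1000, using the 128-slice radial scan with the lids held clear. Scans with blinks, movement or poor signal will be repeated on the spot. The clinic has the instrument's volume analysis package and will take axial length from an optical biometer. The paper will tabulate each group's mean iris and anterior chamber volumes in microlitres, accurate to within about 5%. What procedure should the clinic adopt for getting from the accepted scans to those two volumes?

The easiest route is to accept the package's automatic volumes, so I would first ask how much boundary error 5% allows. For a typical iris about 0.4 mm thick, it is only 20 µm. The chamber, averaging perhaps 1.3 mm deep across its width, tolerates about 65 µm. Good signal does not guarantee correct tracing of the posterior iris or its root, and a consistent error will not average out over 40 eyes. Excluding iridotrabecular contact removes one difficulty, but narrow recesses could still be traced differently from wide ones. Someone needs to check the boundaries.

Does that mean editing every slice? That would be 10,240 images, or about 340 hours at an assumed two minutes each. Eight evenly spaced slices per eye would take about 21 hours and sample 16 meridians. Even assuming a generous 20% independent variation between meridians, the sampling error would be 5% per eye and under 1% for a group mean. That leaves out patterns shared across eyes, but the main superior, inferior, nasal and temporal differences are broad enough for 22.5° spacing to capture. Your effort is better spent on accurate tracing than on more slices.

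Magnification is not a reason to adjust by axial length, as it would be for retinal scans. Here the relevant distortion is corneal refraction, which the instrument's software corrects. Pupil size affects the volumes, but you have standardized darkness.

I would use eight equally spaced slices per eye, with a grader masked to group marking the scleral spurs and correcting the corneal, iris and lens boundaries. Calculate both volumes by radial integration of those corrected slices, then average within groups. Have a second grader repeat about ten eyes from across both groups to look for systematic tracing differences. I am confident the sampling is sufficient, and less certain of absolute iris accuracy, which depends on how well its back surface is seen.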